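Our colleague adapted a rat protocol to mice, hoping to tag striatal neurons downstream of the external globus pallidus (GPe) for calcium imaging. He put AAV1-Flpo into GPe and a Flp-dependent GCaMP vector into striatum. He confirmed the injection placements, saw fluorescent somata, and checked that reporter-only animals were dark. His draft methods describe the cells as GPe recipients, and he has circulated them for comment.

Test whether the somata follow the distribution of GPe terminals or that of neurons projecting to GPe. The reporter-only control addresses leak, but it cannot detect retrograde AAV1 transport. Abandoning the design would also be premature. In rats, 7 × 10^12 vg/mL appears to tag mostly recipients despite the massive reverse pathway, though reports from other groups are mixed and his mice need their own validation.

He should trace GPe axons in one cohort, checking their boutons for VGAT, and inject FluoroGold at the same site in another. Mu-opioid receptor staining will delineate striosomes. For every mouse, he should count within striosomes and equally sized neighboring matrix regions, staying inside reporter coverage, and divide the matrix count by the combined count.

The references must disagree for this to work. In rats, terminals strongly prefer matrix while backfilled cells divide about evenly. If mice share that arrangement and his cells lean strongly toward matrix, "putative recipients" is defensible. He should also exclude a capsid preference for matrix using a constitutive reporter. A FluoroGold-like distribution would instead point to retrograde labeling.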